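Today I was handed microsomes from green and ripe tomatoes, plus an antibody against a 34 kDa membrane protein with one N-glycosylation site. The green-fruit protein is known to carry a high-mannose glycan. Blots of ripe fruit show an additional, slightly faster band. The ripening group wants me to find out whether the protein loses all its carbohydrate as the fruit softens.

One site on a protein this small means that even a lone GlcNAc might show on the blot. I shouldn't dismiss it for weighing 0.2 kDa, because mobility depends on more than mass. There is little evidence on how widely that resolution holds, so I need to test it here.

The green fruit gives me my standards. I'll denature its microsomes in 1% SDS at room temperature and divide them three ways. One portion stays untreated, one gets Endo H to leave a single GlcNAc, and one gets nonionic detergent followed by PNGase F to leave none. After complete digestion, I'll run light, matched loads side by side, with ripe fruit next to PNGase F.

Only a repeatable step between the two digests lets me interpret a match. Given that step, alignment with PNGase F supports total loss, and a slightly slower band suggests a remnant.

Simply digesting the ripe sample would fall short. A shift would confirm glycan, but single GlcNAc stubs and plant glycans with core α1,3-fucose resist PNGase F. Identifying any remnant will take mass spectrometry.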